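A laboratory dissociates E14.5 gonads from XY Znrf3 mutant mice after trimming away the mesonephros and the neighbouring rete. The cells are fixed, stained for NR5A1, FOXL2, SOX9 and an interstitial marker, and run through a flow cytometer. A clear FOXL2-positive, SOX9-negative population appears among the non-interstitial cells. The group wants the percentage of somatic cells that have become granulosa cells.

Reporting that gate as granulosa would overstate ovarian differentiation. Consider what feeds it:

Gated events = granulosa cells + FOXL2-positive supporting-like cells (SLCs) + FOXL2-positive precursors.

SLCs express Pax8 and normally lie near the rete. In this mutant they become numerous, acquire ovarian expression and appear to reach the poles, so the second term survives both trimming and interstitial gating.

Subtracting it requires a PAX8 channel. Because the SLCs richest in Foxl2 have the least Pax8, the boundary must sit just above negative-control background. Dissociated mesonephros serves only to show that the antibody works.

Let S be all gonadal somatic events, F the original gate, and P the PAX8-positive events within F. Candidate granulosa percentage is then 100 × (F − P)/S. Report 100 × F/S beside it, and list P as possible SLCs.

These figures need not bracket the truth, since precursors and very faint SLCs escape subtraction, while some other cells express Pax8. The panel is unvalidated and no known marker separates the types cleanly. Confirm proportions by single-cell RNA sequencing of individual gonads, clustered with stage- and strain-matched XX and XY controls.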